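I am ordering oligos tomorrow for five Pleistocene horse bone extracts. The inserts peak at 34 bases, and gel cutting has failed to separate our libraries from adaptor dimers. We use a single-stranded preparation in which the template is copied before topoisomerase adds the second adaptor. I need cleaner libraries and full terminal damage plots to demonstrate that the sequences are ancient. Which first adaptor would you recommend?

Most people would choose one containing uracil and cleave the dimers with uracil-DNA glycosylase and APE 1. Unfortunately, your horse DNA contains uracil as well. Copied or not, it can lose its 3′ C-to-T signature while yield, mapping rate and the 5′ signature remain reassuring.

Ask instead for dSpacer, a stable abasic analogue, at the uracil's position, with 5′ phosphorylation and HPLC purification. Skip both enzymes and use polymerases that read uracil. Both ends should retain their damage. Dimers can reappear at very low input, so find that threshold by dilution.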